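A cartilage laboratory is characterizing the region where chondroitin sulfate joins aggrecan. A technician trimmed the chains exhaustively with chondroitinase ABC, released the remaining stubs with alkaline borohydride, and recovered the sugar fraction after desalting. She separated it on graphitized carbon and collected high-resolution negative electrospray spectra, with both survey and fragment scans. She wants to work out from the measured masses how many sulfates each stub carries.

The right calculation follows from what reaches the source. When trimmed chains remain on unidentified peptides, choosing negative mode to protect sulfate sacrifices good peptide sequencing. Such samples can be run in positive mode alone, since gentle ionization appears to lose little sulfate and the precursor keeps the count.

Here, alkaline borohydride has detached the sugars from the protein. No peptide remains to be identified, so negative mode has no such cost and is the usual, correct choice for these acidic glycans.

1. Begin with what the enzyme leaves. The unsaturated linker hexasaccharide contributes 993.2809 Da when attached to a peptide.

2. Account for release and reduction. The free sugar is heavier by one water, and reduction adds two hydrogens, giving an unsulfated mass of 1013.3071 Da.

3. Add the variable parts. Any remaining extra disaccharide contributes 379.1115 Da, and each sulfate contributes 79.9568 Da. With k extra disaccharides and s sulfates, M = 1013.3071 + 379.1115k + 79.9568s.

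4. Convert the measured ion to a neutral mass. Isotope peaks are spaced by about 1/z, which gives the charge number z. Because ionization removed z protons, M = z × (m/z + 1.0073) for the monoisotopic peak. Subtract 21.9819 Da for each sodium that replaces a hydrogen.

5. Rearrange to obtain s = (M − 1013.3071 − 379.1115k)/79.9568. After exhaustive digestion, try k = 0 first, and accept a whole-number s whose composition fits within the instrument's calibrated accuracy. Use survey scans for this, because collisions can remove sulfate in either polarity.

6. Consider phosphate, which adds 79.9663 Da. It is only 0.0095 Da heavier than sulfate, or about 9 ppm at this size, so check the calibration and any xylitol-containing fragments.

7. Overlay chromatograms for species one sulfate apart. Distinct retention times support distinct stubs, whereas a lighter trace that exactly copies a heavier one may have formed in the source and calls for gentler settings.

She can then report the counts from her existing negative-mode run.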